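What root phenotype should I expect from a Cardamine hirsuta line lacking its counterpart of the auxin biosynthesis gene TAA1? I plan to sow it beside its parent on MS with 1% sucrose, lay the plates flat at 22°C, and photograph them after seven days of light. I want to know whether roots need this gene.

Best answer: You are asking a broad question of one undemanding environment. A partly weakened system often copes until something taxes it. Steroid-treated zebrafish larvae, for instance, can have intact-looking muscle until warming makes them swim, probably because resting fibres bear too little strain to tear.

Your flat, constantly lit plates may be similarly forgiving, so I would expect nearly normal roots, even if the gene matters.

In Arabidopsis, the corresponding mutant, wei8, has roughly normal root length under your conditions. On vertical plates given darkness and then light, its roots lose their downward course and their meristems degenerate. Nobody knows why, and the evidence is thin, so for Cardamine this is only a suspicion.

To check, stand a second set upright for three dark days and four in continuous light, including Arabidopsis wild type and wei8. Confirm that those two differ, then compare root direction and propidium iodide-stained tips between your line and its parent.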